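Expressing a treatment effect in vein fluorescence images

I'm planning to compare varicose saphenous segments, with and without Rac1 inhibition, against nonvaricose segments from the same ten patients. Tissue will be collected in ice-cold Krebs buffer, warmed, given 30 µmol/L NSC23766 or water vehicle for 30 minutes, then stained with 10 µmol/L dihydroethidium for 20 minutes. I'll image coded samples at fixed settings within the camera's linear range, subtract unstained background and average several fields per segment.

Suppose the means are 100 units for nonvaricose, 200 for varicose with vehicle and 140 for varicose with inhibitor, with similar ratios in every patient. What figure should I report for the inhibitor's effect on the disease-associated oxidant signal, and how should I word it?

Let's put the three numbers on the board. Varicose tissue sits 100 units above nonvaricose tissue, and the inhibitor removes 60 units. That is 30% of the total varicose signal, but 60% of the disease-associated excess. With linear imaging and background subtracted, both calculations are legitimate.

Could NSC23766 simply compete with the probe for oxidants? We have three times as much inhibitor as dihydroethidium, but it would need to intercept roughly 30% of the oxidant that would otherwise reach the probe. It is not an obvious fast superoxide scavenger, and it would also be competing with the tissue's superoxide dismutase, so this is an unlikely explanation for so large a fall.

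We should also ask whether some of those 60 units come from normal baseline activity. They could, since we have no inhibitor-treated nonvaricose segments. That would matter if we claimed that the drug acts selectively on the disease process, but it does not change how far treatment closes the gap to untreated nonvaricose vein.

So we report 60% of the excess, calculated as (200 − 140)/(200 − 100), with a confidence interval from the paired patient data. We could write: "NSC23766 reduced the excess dihydroethidium fluorescence of varicose over paired nonvaricose segments by 60%, from 2.0 to 1.4 times the nonvaricose level, corresponding to a 30% fall in total signal." We should call this oxidant-sensitive fluorescence, since imaging does not distinguish the superoxide-specific product from other oxidation products.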